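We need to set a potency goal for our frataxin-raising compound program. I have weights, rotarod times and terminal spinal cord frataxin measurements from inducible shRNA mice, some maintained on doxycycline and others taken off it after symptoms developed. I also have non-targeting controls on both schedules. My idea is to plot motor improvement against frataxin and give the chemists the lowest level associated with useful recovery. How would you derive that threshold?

These data could set your goal too low. The mice that regained frataxin also stopped taking a drug that inhibits mitochondrial translation. If deficiency made them sensitive to it, your curve would credit a small protein increase with the benefit of drug relief, which your compounds cannot supply. Subtracting the non-targeting response or testing genotype × withdrawal won't fix this, because those controls were never deficient.

Build the curve with doxycycline held constant:

1. Make a frataxin cDNA that the shRNA cannot recognize, and deliver it with an AAV that reaches the affected sensory and central neurons.
2. Pilot doses spanning partial to near-normal restoration. Measure cardiac expression, since systemic doses adequate for the nervous system can fatally overload the heart.
3. After symptoms emerge, stratify by performance and randomize to empty vector or the tolerated doses. Everyone in this comparison stays on the same doxycycline regimen.
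4. Include a withdrawal arm, medicated non-targeting mice, uninduced transgenics, and healthy vector recipients for safety.
5. Collect weights and rotarod times for around twelve weeks. Quantify frataxin in nervous tissue, heart and muscle at entry, early on and at completion, together with a downstream marker and surviving neurons.
6. Plot each dose group's improvement over empty vector against its tissue frataxin. Take the lowest level that reliably meets your predefined useful improvement as a provisional goal, remembering that tissue averages hide uneven delivery.

Now overlay the withdrawal arm. If it does better at comparable frataxin levels, or improves before protein rises, drug relief may be inflating your original estimate. If the vector curve is flat, examine cell coverage, overexpression toxicity and existing neuron loss before doubting the target.

Selective doxycycline harm has only modest support, and experience varies between laboratories. Before committing the chemists, see whether your regimen worsens mice whose frataxin deficiency does not depend on it.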